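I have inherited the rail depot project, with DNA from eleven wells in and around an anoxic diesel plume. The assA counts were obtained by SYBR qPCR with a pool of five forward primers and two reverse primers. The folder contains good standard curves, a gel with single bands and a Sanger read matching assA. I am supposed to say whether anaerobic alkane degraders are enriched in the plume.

The usual move would be to accept the band and read, then call the counts conservative because primers miss variants. That overlooks error in the other direction. Pooled primers can amplify unrelated genes, and SYBR counts those too. A gel cannot separate similar lengths, and a Sanger trace can conceal a crowd of individually rare sequences. I will treat these numbers as possibly inflated until I have done the following.

1. I need uncontaminated depot wells run with the same assay. Clean water can give a substantial signal, and values near it will not count as enrichment.
2. I will deep-sequence products from high, low and clean wells, since this reveals what was counted. All seven primers get adapters and stay in their qPCR proportions.
3. I will merge and quality-filter the reads, cluster at about 97% identity and search a general nucleotide database. An assA-only collection could not identify unrelated genes.
4. My first screen will be 70% identity and coverage against known assA. I will read the annotations and put candidates in a tree with verified references, using pyruvate formate lyase as the outgroup.
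5. After labelling clusters target, off-target or unresolved, I will calculate each well's f = target reads / total quality-filtered reads, with and without unresolved reads as target. I need reads here because clusters differ in size.
6. I will check whether the plume still exceeds background after multiplying apparent copies by f. Purification and reamplification alter proportions, so this is only a sensitivity check. If the contrast disappears or f is low, I will redesign around confirmed depot sequences and retest.

Meanwhile, I will report apparent copies with a warning about non-specific amplification. They are not a strict ceiling, given extraction losses and missed variants. I will also request alkylsuccinate measurements, because genes show only potential, though the absence of either marker would not exclude degradation.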